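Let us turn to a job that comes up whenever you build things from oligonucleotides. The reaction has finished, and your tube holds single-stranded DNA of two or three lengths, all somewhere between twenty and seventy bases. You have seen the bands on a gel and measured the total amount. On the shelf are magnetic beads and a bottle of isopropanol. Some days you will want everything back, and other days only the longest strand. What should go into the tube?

The shorter a strand is, the more isopropanol it needs to bind SPRI beads, and the dependence is steep. Remember three landmarks at 7.5% PEG. You get half of a 58-mer back near 39% isopropanol, half of a 37-mer near 48%, and half of a 30-mer near 53%.

Now, intuition says that a tube containing two-fifths alcohol should give a respectable yield of almost anything. But at 41%, you should expect only about a tenth of your 37-mer on the beads. Discard the liquid and you discard the rest. Meanwhile, most of a 58-mer binds, which is why this concentration separates the two.

So decide what you want to keep. For both strands, go to at least 51%. For the longer one alone, choose a value between their landmarks, provided they differ by about twenty bases or more. Then divide your sample volume by 0.625 minus the isopropanol fraction, doing the subtraction first. That is your total volume. Make 37.5% of it bead suspension containing 20% PEG and 2.5 M NaCl, and make your chosen fraction isopropanol.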